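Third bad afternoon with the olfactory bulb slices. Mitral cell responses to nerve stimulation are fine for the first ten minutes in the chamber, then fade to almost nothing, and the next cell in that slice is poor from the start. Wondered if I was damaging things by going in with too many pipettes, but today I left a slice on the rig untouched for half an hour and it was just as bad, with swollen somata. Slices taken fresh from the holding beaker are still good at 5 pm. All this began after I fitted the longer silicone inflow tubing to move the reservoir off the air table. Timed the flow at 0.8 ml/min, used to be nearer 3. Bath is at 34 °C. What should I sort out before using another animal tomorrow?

Your slices are almost certainly going hypoxic in the chamber. A flow of 0.8 ml/min is too little at 34 °C, and silicone lets oxygen and CO2 escape along the way. The untouched slice clears your pipettes, and the healthy beaker slices clear your dissection.

1. Replace the silicone with the shortest practical run of PTFE or other tubing with low gas permeability, keeping silicone only for joints. If you have none, put the old line and reservoir back.

2. Restore at least 3 ml/min, timed at the chamber. Check for kinks and trapped air, then raise the reservoir, widen the bore or use a pump. Make sure the suction keeps up.

3. Bubble the reservoir with carbogen for 20 minutes beforehand and throughout. Chamber pH should be about 7.3 to 7.4, and a rise relative to the reservoir means you're still losing gas.

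4. Recheck the temperature at the slice, because faster flow changes the heater's load.

Tomorrow, follow the nerve-evoked field potential in your first slice for 30 to 40 minutes before patching. If it still fades, go to 4 or 5 ml/min, drop to 30 to 32 °C, and lift the slice on a mesh so both faces are perfused. If that fails too, suspect something leaching from any remaining new tubing and swap it out.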